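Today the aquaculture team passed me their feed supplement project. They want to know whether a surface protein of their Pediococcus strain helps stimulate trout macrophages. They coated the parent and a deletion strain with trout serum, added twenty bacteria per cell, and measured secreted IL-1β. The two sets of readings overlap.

Most people would run a t-test and call the protein dispensable. But my macrophages might have swallowed more mutant, compensating for less stimulation per bacterium. I will rerun both strains, coated and uncoated, at several doses. After 30 minutes I will kill outside bacteria, wash, lyse, and count colonies, saving companion wells for IL-1β. Then I can compare release at equal internal counts within each serum condition. Higher counts alone would prove little, since release may not require ingestion and coating may suppress it. Until then, I consider the protein's role unresolved.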